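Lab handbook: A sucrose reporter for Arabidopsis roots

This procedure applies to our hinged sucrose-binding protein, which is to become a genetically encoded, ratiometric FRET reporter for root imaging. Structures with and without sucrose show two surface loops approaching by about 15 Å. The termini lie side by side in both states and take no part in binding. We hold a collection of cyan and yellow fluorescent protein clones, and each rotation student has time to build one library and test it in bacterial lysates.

1. Fuse donor and acceptor to the intact protein's termini. The loops move more, but two bulky insertions can disrupt folding or closure.
2. Cross all native and circularly permuted donors and acceptors. Adjacent fluorophores can respond, probably by reorienting, and permutation varies their angles unpredictably.
3. Record spectra with and without sucrose. Keep clones whose two peaks reproducibly change in opposite directions, since this indicates altered FRET.
4. Try exposed loops away from the pocket if nothing responds, because the evidence favouring termini is limited.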